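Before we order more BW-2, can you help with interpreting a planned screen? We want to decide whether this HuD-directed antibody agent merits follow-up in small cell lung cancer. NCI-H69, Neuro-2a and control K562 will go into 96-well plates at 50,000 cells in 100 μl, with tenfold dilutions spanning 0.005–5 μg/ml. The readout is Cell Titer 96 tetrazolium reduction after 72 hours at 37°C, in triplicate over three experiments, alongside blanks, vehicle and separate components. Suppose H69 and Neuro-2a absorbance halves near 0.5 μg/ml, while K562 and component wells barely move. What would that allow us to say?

Tetrazolium reduction measures the total metabolic activity in a well, so halving it could reflect fewer surviving cells, slower division or less activity per cell. Over 72 hours, losing just one doubling would be enough. That matters if you want to claim that half the cells died, but much less for your purchasing decision, since either killing or sustained growth arrest would be worth pursuing in small cell lung cancer. Direct interference with the dye is unlikely to explain an effect seen in two lines while K562 and the component wells stay flat.

The other point I would check is crowding. K562 starts at 500,000 cells per ml and doubles roughly daily, so it will probably plateau before the readout, and absorbance may leave the linear range. That could conceal moderate inhibition and exaggerate selectivity. It is less likely to conceal strong toxicity, particularly if K562 stays flat at 5 μg/ml, ten times the concentration that affects the other lines. Neuro-2a will also be crowded yet still responds, and crowding would not readily create a dose-dependent fall relative to matched vehicle wells. A lower-density K562 plate would settle the point cheaply.

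Your result would let you say that assembled BW-2 reduces viable-cell signal in two HuD-expressing lines, with a half-effect near 0.5 μg/ml, while its separate components and the control line show little response under these conditions. That is consistent with HuD-directed activity and merits follow-up, so I would order enough for the next round. The potency is approximate with tenfold steps, and the evidence in small cell lung cancer rests on H69 alone, since Neuro-2a is a mouse neuroblastoma.

Use that round for closer dose spacing, additional small cell lines, and cell counts with a death marker or regrowth after washout. Include a matched agent made with an irrelevant antibody, or HuD-depleted cells, to establish that the effect depends on HuD.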